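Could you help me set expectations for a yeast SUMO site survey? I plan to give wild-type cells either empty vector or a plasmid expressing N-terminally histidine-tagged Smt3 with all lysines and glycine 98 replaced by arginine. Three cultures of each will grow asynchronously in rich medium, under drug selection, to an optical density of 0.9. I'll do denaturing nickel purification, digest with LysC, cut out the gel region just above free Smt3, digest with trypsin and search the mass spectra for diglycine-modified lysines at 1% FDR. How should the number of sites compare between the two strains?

The detail that matters is the position of that last substitution. Glycine 98 is the terminal residue of mature Smt3, which ends in Ile96-Gly97-Gly98. Its carboxyl group is the one activated by the E1 enzyme and joined to target lysines. The usual substitution for site mapping is I96R, which places a trypsin site just before an intact diglycine. G98R destroys the diglycine itself.

The other changes are much less worrying. An N-terminal histidine tag is well tolerated, and lysine-free Smt3 still attaches to targets, although it cannot form normal chains. Your cells also retain their own SMT3, so they should grow reasonably well. G98R, however, should prevent both normal precursor processing and activation, so supplying the protein in its mature length would not rescue it. Healthy cultures and a strong band of free tagged protein would tell you nothing about conjugation.

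Your nickel purification will therefore recover unconjugated mutant Smt3 and the usual background binders. The region just above free Smt3 will lack the Smt3-linked peptides it is meant to capture. Endogenous Smt3 cannot fill the gap, because it is untagged, is cut by LysC and leaves a longer EQIGG remnant after trypsin.

I would expect the two strains to look about the same, with essentially no real SUMO sites in either. Any handful of diglycine matches would most likely be false identifications or carryover from ubiquitinated proteins.

Check the plasmid sequence in case G98R is only a slip in the description. If it is real, restore glycine 98 and introduce I96R. Then confirm on an anti-His blot that a ladder of high-molecular-weight conjugates appears before you grow the full set of cultures. With that construct, the tagged strain should yield many more sites than the empty-vector control.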